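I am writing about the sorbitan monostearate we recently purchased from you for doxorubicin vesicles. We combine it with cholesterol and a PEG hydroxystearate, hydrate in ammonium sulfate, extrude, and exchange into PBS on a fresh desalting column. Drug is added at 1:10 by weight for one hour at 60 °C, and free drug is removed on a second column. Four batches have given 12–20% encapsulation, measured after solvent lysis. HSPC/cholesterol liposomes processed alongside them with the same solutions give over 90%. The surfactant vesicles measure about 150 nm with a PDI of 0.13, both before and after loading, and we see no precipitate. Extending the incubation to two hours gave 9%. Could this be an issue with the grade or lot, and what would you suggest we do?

The likeliest cause is that the vesicles lose their ammonium gradient at 60 °C, rather than a faulty lot. Sorbitan monostearate bilayers can become leaky when hot, and the drop at two hours fits that. Unlike HSPC, they admit doxorubicin at room temperature. Your HSPC control largely clears the solutions and columns.

I would check these in order:

- Loading may be too hot and too long. Split one batch between room temperature and 60 °C, sampling at 5, 15, 30 and 60 minutes. Load immediately after buffer exchange and cool samples before separation. An early peak followed by a decline indicates leakage.
- PBS may be limiting uptake. Try 0.1 M Tris, pH 9.0, outside at room temperature, which probably helps by leaving more drug uncharged. Include a control with Tris on both sides, since some uptake needs no gradient, and check drug recovery, since alkali can degrade or precipitate doxorubicin.
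- The membrane may be leaky. Try sorbitan monostearate, cholesterol and PEG hydroxystearate at 55:35:10 by moles. If leakage persists, reduce the PEG hydroxystearate to 2 to 5 mol%, watching for aggregation, or substitute DSPE-PEG2000.
- The gradient may be gone before loading. Check for acridine orange quenching by freshly exchanged blank vesicles, before and after heating. If even unheated vesicles barely quench, adjust the composition and match the osmolality on both sides.

Sorbitan monostearate is a mixture of esters, so lot variation remains possible. If these changes fail, send us the lot number, compare the certificate's acid and hydroxyl values with those of a second lot, and run the two side by side. Passive loading is a fallback, though usually at lower efficiency.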